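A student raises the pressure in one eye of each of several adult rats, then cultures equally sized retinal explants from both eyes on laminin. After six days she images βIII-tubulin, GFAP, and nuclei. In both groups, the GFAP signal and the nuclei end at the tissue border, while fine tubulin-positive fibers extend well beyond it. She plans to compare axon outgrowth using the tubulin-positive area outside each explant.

**1. When can this measurement give a false impression of regrowth?**

It can mislead when Müller cells and astrocytes move onto the substrate, as they do in greater numbers after ischemia. Some express βIII-tubulin and add area without adding axons. Such cultures call for counting only GFAP-negative axons at a fixed distance from the tissue.

**2. Does that concern apply to her cultures?**

It does not, because GFAP stops at the border in both groups. The lack of outlying nuclei would be insufficient by itself, since glia can extend long processes from cell bodies inside the explant. Her GFAP images exclude those processes too, so she can attribute the outside signal to axons.

**3. How should she complete the comparison?**

She should measure area as planned. Working with coded images, she masks the explant, applies a common threshold, and sums the labeled area around the entire circumference. She then averages about five to eight attached explants per retina and compares each treated eye with its fellow. A larger area indicates more axon outgrowth in culture.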